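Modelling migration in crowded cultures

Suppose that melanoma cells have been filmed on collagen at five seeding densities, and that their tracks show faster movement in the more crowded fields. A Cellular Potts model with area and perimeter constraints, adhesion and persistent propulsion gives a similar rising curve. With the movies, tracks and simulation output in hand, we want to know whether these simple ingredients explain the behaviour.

A Potts cell is only a set of pixels sharing a label, and size penalties do not guarantee that those pixels stay joined. A propelled cell can therefore split and slip through neighbours that should block it. This inflates speed in crowds, so matching the experimental curve proves little.

First, view dense runs with every cell coloured separately. Count each cell's connected components, allowing for periodic boundaries, and plot the fraction with more than one against density.

Then make the decisive comparison: rerun every density with connectivity enforced (ConnectivityConstraint in Morpheus) and everything else unchanged. The trend may reverse. Because the constraint rejects moves, confirm that lone cells still migrate realistically, recalibrating if needed. The artefact's extent is not established, so repeat across plausible propulsion strengths and contact energies.

Treat a speed-up that vanishes with fragmentation as an artefact. If it survives, remove ingredients individually to find its cause. Also compare directional persistence with experiment, since speed rising without persistence is a warning sign.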